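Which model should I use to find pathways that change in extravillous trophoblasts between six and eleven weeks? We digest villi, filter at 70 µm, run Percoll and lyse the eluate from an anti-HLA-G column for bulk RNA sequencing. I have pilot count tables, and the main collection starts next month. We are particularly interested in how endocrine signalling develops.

Most people would run DESeq2 against gestational age and feed the ranked genes into pathway enrichment. However, an endocrine hit could simply reflect differing amounts of syncytiotrophoblast. Its multinucleated fragments are weakly HLA-G-positive and can reach your eluate despite filtration and Percoll. Another column may just capture them again.

If fragments make up a fraction p of objects, each with r times a cell's RNA, they contribute pr/(pr + 1 − p) of the total. Assuming r = 10, just 3% would supply about a quarter.

Fix this before lysing the main collection. Keep each eluate cold and examine a Hoechst-stained sample microscopically. Spread the remainder in a dish, collect the small mononucleated cells by micropipette, and save some large fragments separately. Recount, wash and lyse. Evidence on how much carryover varies is thin, so record it for every placenta.

Fit your age model once the libraries show high HLA-G and MMP2, with CGB-family expression far below that of the saved fragments. Don't judge contamination by CSH1, which your cells also express. Treat the pilot as provisional.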